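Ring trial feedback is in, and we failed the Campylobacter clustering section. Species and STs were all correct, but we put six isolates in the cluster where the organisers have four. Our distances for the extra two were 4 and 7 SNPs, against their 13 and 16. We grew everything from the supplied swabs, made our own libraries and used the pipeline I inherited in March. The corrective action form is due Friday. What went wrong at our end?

My best bet is that your pipeline is discarding real SNPs, since both distances are nine too low. Correct STs make a swap less likely, but say little about SNP calling across the genome.

The likeliest cause is comparing too little of the genome. A distant reference, or a strict core calculated across unrelated or poorly covered isolates, removes sites where the differences lie. Rerun just those six against a reference of the same ST, or a good assembly of a cluster member, aiming for at least 30× depth and over 90% of positions called in each.

Next comes filtering. Recombination masking or a SNP density filter can remove nine neighbouring SNPs in one go, which is very plausible in Campylobacter. Rerun with those off, and compare your settings and cluster threshold with the organisers' protocol. If they retained recombinant sites and you didn't, your threshold needs to suit your method. If the pipeline runs SKA2 on reads below about 30×, its default minimum k-mer count of 5 can also discard real SNPs as errors. Choose `--min-count` using `ska cov` (about 3 at 20×) and rebuild.

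Less likely is contamination of those two cultures or libraries with a cluster member, which would turn true differences into mixed, masked calls while leaving a shared ST intact. That would need fresh libraries from single colonies.

The quickest way to separate these is to ask today for the organisers' reads and SNP positions. If their reads also give about 4 and 7 in your pipeline, the problem is analytical. If they give 13 and 16, look at your cultures and sequencing, and whether your filters suit your depth. Inspect the missing positions in your BAMs too: clean variants point to filtering or core selection, few reads to coverage, and two alleles to a mixture. If they can't reply in time, run your reads through SKA2 (with the count chosen as above) or cgMLST as an independent check.

For Friday, record that underestimated distances caused two false inclusions, and mark the cause as under investigation unless a rerun demonstrates it. Commit to revalidating on the trial panel, locking versions and settings, reporting the callable genome fraction, and reviewing clusters already issued with this pipeline, including any before March.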